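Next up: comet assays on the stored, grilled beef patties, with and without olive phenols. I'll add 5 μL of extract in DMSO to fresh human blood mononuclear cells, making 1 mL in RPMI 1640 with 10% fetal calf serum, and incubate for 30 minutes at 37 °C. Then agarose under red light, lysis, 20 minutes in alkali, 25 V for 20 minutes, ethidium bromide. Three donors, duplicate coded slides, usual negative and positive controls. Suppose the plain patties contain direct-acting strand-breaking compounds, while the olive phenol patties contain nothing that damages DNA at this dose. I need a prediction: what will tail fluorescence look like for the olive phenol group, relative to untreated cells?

Let's follow a cell from the moment the extract arrives. It first meets DMSO, so we should ask whether the solvent could break DNA and make a harmless extract look damaging. We have 5 μL in 1 mL, which is 0.5%. Solvent injury generally takes several percent or much longer exposure, and mononuclear cells tolerate this level well for half an hour in serum. With prompt mixing, the concentrated plume at the pipette tip lasts only seconds. We should see no measurable solvent effect, as a matched vehicle control would show.

Now the cell spends 30 minutes at 37 °C. With plain patty extract, it meets compounds that need no metabolic activation, so breaks can appear within minutes. Repair starts too, and we might wonder whether it erases the contrast before lysis. But the compounds remain present throughout the incubation, so substantial loss would most likely require a long, warm wait after their removal. Prompt, cool handling prevents that. With olive phenol extract, on your supposition, the cell has no added damage to repair in the first place.

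Next we embed it under red light, which limits stray photodamage, and lysis ends its metabolism. Alkali unwinds the DNA from any breaks, and the field draws relaxed loops into a tail. Our olive phenol cell carries only the few lesions from ordinary life, isolation and handling, just as an untreated cell does, so nearly all its DNA stays in the head.

We therefore expect olive phenol tail fluorescence to be about the same as in untreated cells: mostly round, bright heads with roughly a few percent of the signal in the tail, varying somewhat by donor. It should sit below the plain patty group and well below the positive control, with no particular reason to fall below the untreated baseline.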